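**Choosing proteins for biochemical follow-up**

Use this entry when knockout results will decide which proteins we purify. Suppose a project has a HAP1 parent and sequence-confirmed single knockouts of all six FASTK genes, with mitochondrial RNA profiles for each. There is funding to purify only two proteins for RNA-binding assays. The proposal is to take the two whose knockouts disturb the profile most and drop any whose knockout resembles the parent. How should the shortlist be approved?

That ranking assumes that each edit removed exactly one protein. Wild-type HAP1 can lack detectable FASTKD2, in which case one knockout removed nothing and the other five each lack at least two members. Results differ from lab to lab for unknown reasons, so another group's blot cannot stand in for ours.

1. Profile all six members in the panel's actual parent by RT-PCR and immunoblot. Include an expressing line, such as 143B for FASTKD2, to expose assay failure. Blot whole-cell lysate and extracted mitochondria with an mtHSP70 loading control. These few days matter most, because a wrong shortlist can waste months.

2. Mark any unexpressed target as untested, since its normal profile is no reason to drop it. First try an expressing stock or line, or introduce the gene. For the other knockouts, try restoring the missing member, or record its absence and limit compensation claims to expressed relatives. It isn't established whether missing FASTKD2 changes their phenotypes.

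3. Blot the family and related machinery across the panel beside the parent, because levels can go up or down. Cells without FASTKD3 can have less FASTKD5, and the reverse also occurs, perhaps through mutual stabilization or perhaps through clonal variation. Require an independent clone or rescue before blaming the edit.

4. Where overlap could affect the choice, compare double knockouts with singles, measuring precursor and mature RNA. The extra lines reveal combined and dominant effects that singles miss.

5. Measure mitochondrial translation, because RNA abundance can misrepresent protein output. Give cells 20 min in methionine- and cysteine-free medium, then 5 min with 100 μg/ml emetine, then 1 h with 200 μCi/ml 35S-methionine/cysteine mix.

Approve the ranking as it stands if the whole family is expressed and only the targets change. Otherwise, retest the affected candidates in another background, or approve a shortlist explicitly limited to the background measured.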